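Dear Amara,

When we keep only part of a preparation, we may discard the very part that holds our target. Mouse brains with loose amyloid plaques can give the highest aggregate readings after moderate centrifugation and the lowest after a much harder spin. Loose plaques probably break into fragments that only the harder spin removes, so the ranking depends on what is kept.

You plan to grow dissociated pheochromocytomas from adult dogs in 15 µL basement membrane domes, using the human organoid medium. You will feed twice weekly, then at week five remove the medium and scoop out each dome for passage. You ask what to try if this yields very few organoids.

Your scoop selects by position, and so will undercount anything that prefers another position. The dome is your supernatant, and the rest of the well is your unexamined pellet. You might conclude that dog cells need a different medium when they have grown perfectly well.

In adult human cultures, organoids can emerge outside the dome from about day 14, while the cells inside draw together into a dense cluster easily taken for an organoid. I only suspect this in dogs, but check before altering the recipe. Scan entire wells at 4× from plating onward, and inspect the medium you remove at each feed. At passage, examine the medium, a floor rinse and the dissolved dome separately, setting any cluster aside. That should tell you where your organoids are.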